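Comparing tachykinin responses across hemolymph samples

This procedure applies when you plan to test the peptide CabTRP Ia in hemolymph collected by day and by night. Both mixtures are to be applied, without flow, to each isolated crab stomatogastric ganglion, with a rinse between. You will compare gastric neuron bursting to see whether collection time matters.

1. Check repeatability first. In Cancer borealis, one strong static G-SIFamide exposure largely blocks that peptide's later gastric mill response despite rinsing. Other peptides need their own test.
2. Apply your strongest mixture, rinse as planned, and reapply. Score gastric bursting, because a surviving pyloric response can hide a loss.
3. Challenge time-matched ganglia given only control solution beforehand. Decline solely after strong pretreatment means carryover; decline in both suggests rundown or a suppressive control.
4. Counterbalance both mixtures if the response repeats. Otherwise, give each ganglion one and compare between ganglia.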